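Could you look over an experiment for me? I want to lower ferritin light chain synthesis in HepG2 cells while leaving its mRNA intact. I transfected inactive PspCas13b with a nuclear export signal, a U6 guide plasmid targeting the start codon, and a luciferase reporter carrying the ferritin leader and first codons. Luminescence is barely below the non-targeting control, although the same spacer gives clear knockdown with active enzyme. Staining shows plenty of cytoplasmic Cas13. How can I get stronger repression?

Your protein has an export signal, but your guide comes from U6. Such guides stay mostly nuclear, so even a spacer that supports cleavage may barely block ribosomes.

Keep the protein and spacer, and switch to a U1 cassette, which gives capped, exported guides. Join the human U1 promoter (about 400 bp), a +1 adenosine, your 30-nucleotide spacer, the direct repeat, the native downstream region (about ten nucleotides) and the U1 3′ box. Omit the entire snRNA body, including stem-loop 4 and the Sm site. Measure the gain against U6, giving each promoter its own non-targeting control.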